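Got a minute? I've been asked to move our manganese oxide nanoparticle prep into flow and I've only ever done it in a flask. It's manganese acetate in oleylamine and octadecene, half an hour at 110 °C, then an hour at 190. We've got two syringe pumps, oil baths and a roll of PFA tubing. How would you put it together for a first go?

I'd use one premixed feed and two coils in series, one in each bath, keeping your flask times to begin with.

1. Make up your usual mixture and degas it under vacuum at about 100 °C, since water will boil in the coil and shorten those times. Cool a sample to check that it stays clear. If it clouds, keep the syringe and feed line warm or add more oleylamine.
2. Assuming 1 mm bore tubing, wind 3.8 m (3 mL) for the 110 °C bath and 7.6 m (6 mL) for the 190 °C bath. At 0.1 mL/min, these give 30 and 60 minutes.
3. Use one continuous length so that no fittings sit in hot oil. PFA copes with 190 °C but holds much less pressure there, so run the outlet into a vented vial under nitrogen. Work behind the hood sash, with bath oil rated for the temperature.
4. Fill the line with degassed octadecene, then feed from a glass Luer lock syringe. Allow about 25 mL and most of a day.
5. Discard the first 14 mL or so, then collect fractions. Use the second pump to push the remainder through with octadecene at the same rate, and flush before cooling.
6. Work up as usual and compare XRD and TEM with a flask batch from the same feed.

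If the 110 °C hold only serves to dissolve and dry the acetate, do it in the flask and drop the first coil. If your flask prep runs in air or relies on water from the hydrate, degassing may change the oxide phase or slow the reaction, which that comparison batch will reveal. PFA also lets oxygen through, so switch to stainless steel if you want MnO and get Mn3O4.

Set the pump's force limit if it has one, and if the line blocks, stop and let it cool before loosening anything.

If it keeps clogging and your prep tolerates water, try teeing water in before the first bath at three quarters of the feed rate. Secure the open outlet and let the water boil, as the steam seems to push the droplets along and keep the tube clear. This works for ceria but may not for manganese. Boiling also cuts the heating time sharply, so recheck yield, phase and size.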